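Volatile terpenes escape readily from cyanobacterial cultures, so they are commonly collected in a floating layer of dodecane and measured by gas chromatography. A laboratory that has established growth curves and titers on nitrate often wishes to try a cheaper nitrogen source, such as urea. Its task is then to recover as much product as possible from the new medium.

Solvent tolerance must be rechecked with every change of medium. Dodecane that is benign on nitrate can stunt a sparse urea culture, and the production lost later exceeds the little captured early. Grow triplicates with immediate, delayed and no overlay in each medium, and express growth as a fraction of the overlay-free value. Give sensitive cultures about 72 hours before adding solvent. This interval derives from a single strain, so confirm it by total product per culture volume. Where immediate addition leaves growth intact, no delay is needed.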